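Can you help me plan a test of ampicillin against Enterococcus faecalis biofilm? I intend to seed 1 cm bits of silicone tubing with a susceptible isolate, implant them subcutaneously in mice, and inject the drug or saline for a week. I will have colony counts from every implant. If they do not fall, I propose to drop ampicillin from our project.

Don't drop it on whole tubing alone, which may conceal activity. Against Staphylococcus aureus, vancomycin can fail in intact pieces but work on split ones, although splitting is not the proven reason.

Cut half your pieces open lengthwise before seeding. Implant both forms in separate pockets of every mouse, with opened pieces lumen down. In a repeated pilot, compare each form's log10 CFU reduction against its own saline controls. If neither responds, check dose, susceptibility and biofilm tolerance. Keep whole tubing if both respond similarly, and use opened pieces if they respond clearly better.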